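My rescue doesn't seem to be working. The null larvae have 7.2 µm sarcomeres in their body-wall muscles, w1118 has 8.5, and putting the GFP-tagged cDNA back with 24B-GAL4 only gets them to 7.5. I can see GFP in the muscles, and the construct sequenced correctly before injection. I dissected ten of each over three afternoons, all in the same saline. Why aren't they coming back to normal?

My best bet is that the tagged protein isn't fully functional, or is present at the wrong dose. Visible GFP shows that it's made, but sarcomeric proteins are often sensitive to both tags and stoichiometry. With ten animals each, 7.5 may not be a real improvement on 7.2.

These are the causes I'd consider, in order:

- The tag interferes or gets cleaved. Check whether GFP forms the expected bands, and run an anti-GFP western for full-length protein. Diffuse signal or aggregates would be suspicious, although correct localisation doesn't prove function. The fix is untagged cDNA, or moving the tag to the other end.
- The dose or timing is wrong. Drive the construct with 24B in a wild-type background. If those sarcomeres shorten too, you have excess or interfering protein. Try the rescue at 18, 25 and 29°C to vary GAL4 output, with matched controls, and try Mef2-GAL4.
- The cDNA encodes the wrong isoform. Many muscle genes are alternatively spliced, so compare yours with larval RNA-seq or RT-PCR from body walls, and switch if necessary.
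- The null and rescued larvae are smaller than w1118. Sarcomere length can track size even among third instars. This may not hold in your stocks, so plot it against fibre length for each genotype. If it rises, compare within a window where all three overlap, such as 400 to 500 µm for VL3.
- Some of the shortening comes from the background. Put the null over a deficiency or an independent allele. If those larvae approach 8.5, suspect a second mutation and outcross. Heterozygous siblings are also a useful comparison alongside w1118, unless they carry Tubby (as on TM6B), which can itself shorten sarcomeres.

I'd look at GFP localisation today, then set up the deficiency, overexpression and Mef2 crosses together before cloning anything. Also plot your existing measurements by afternoon, in case genotype and day are confounded.

For the next round, include nulls carrying the driver alone and the UAS alone, and dissect all genotypes in each session. Relax size-matched larvae in calcium-free saline with EGTA and measure the same muscle and segment, since mutants can contract differently even in identical saline.

If untagged cDNA also fails, fall back on a genomic rescue construct or a duplication covering the locus, which supplies native isoforms, levels and timing.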